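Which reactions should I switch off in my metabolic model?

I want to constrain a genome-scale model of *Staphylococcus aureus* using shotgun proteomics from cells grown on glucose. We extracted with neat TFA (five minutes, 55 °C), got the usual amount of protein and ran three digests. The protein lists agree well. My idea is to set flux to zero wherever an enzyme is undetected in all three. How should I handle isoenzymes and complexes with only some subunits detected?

Before closing any reactions, find out whether those enzymes went missing during preparation. With *S. aureus*, short TFA lysis can leave you with about a third of the peptides obtainable by bead-beating. Protein yield can look ordinary, and replicates can share the same gaps. Your model would turn those gaps into blocked pathways.

Grow one more glucose culture and take six aliquots of about 2 OD units. Repeat your extraction on three. Disrupt the rest in buffered 8 M urea with 0.1 mm silica beads, using three 45-second rounds at 6.5 m/s separated by 90 seconds. Clarify, reduce, alkylate and dilute to about 1.3 M urea for trypsin digestion at 30 °C. Keep peptide load and acquisition constant, leave match-between-runs off, and count fully cleaved peptides and proteins with at least two peptides. This check matters because little is known about how the deficit varies with growth conditions.

If beating goes clearly deeper, regenerate your input data that way. Then apply OR rules to isoenzymes and tolerate missing subunits. Penalise undetected reactions instead of deleting them, since even good single runs miss expressed proteins.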